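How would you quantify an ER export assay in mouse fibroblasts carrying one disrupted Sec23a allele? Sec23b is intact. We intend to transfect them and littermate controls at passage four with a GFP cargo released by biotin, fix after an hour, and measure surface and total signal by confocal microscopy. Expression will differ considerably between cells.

You have a partial loss, tested largely in cells with little to do. Whenever an effect depends on concurrent activity, idle conditions can hide it. Stimulating spinal astrocytes, for instance, sensitises male rats to touch if they are dosed awake but may not if they are anesthetized, probably because sensory input is missing.

The activity you need is cargo traffic. If dim cells cope with the remaining coat protein, pooling could falsely suggest that one allele is always enough.

In HeLa cells, SEC23A knockdown reduces VSVG transport by about 10% at modest expression and 30% at high expression, probably because SEC23B compensates at low load. Your cells and cargo may differ, so test it. Retain healthy bright cells, avoid detector saturation, and plot surface-to-total ratio against total GFP for both genotypes. A load-dependent defect should make the curves spread apart. Report low, medium and high expressers separately, using common boundaries with the top fifth of controls as high.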